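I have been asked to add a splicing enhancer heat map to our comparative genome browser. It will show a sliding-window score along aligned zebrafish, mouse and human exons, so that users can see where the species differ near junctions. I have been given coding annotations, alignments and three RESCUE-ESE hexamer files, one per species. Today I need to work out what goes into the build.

Before drawing anything, I must test whether each file agrees with its own species' exon boundaries. I will halve codon-trimmed internal exons and regress amino acid frequencies on distance over codons 2 to 34, splitting the sixfold amino acids into their two codon blocks. Then I will score each group's codons across hexamer frames as z-scores against random sets at genomic codon frequencies. Scores and slopes should have a negative rank correlation.

I also need the base composition of shared and species-specific motifs, set beside coding sequence and verified enhancers, which are often A-rich. The zebrafish file is mainly C-rich and favours residues avoided near junctions. Simply loading it would probably paint fish exon edges cold even though they resemble mammalian edges, and rescaling to the core would not help.

If the species' slopes agree and that file fails, I will offer human-list and shared-motif tracks for all three genomes, checking each set likewise and plotting matches per window. Suspect motifs get their own track. The substitutes are unproven in fish, so users should compare both.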